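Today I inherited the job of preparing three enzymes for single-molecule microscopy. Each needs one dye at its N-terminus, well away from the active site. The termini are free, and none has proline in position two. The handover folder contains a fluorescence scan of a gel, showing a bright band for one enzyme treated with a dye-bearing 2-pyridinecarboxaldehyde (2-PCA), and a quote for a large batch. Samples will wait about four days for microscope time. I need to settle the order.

That band tells me dye is attached, but not how many copies, where, or for how long. All three depend on the particular enzyme and reagent together. A 2-PCA is a sensible candidate, yet it can form durable adducts at sites that are neither terminus nor lysine. Evidence for that is slim, so I need to look at my own enzymes. The order can wait.

1. Above all, I will test every enzyme against several reagents: two different 2-PCAs, a triazolecarbaldehyde, an oxazoline and 2-ethynylbenzaldehyde. The last two can also hit lysines.
2. I will incubate small aliquots at 50 µM with 100 equivalents in pH 7.5 phosphate, at 37 °C for 23 hours. Ethynylbenzaldehyde gets only 10–25 equivalents, to curb overlabeling.
3. Since the gel cannot count labels, I need intact masses before and after a 24-hour dialysis at 4 °C. A 2-PCA peak 18 Da above the expected dehydrated product would warn me of off-target attachment.
4. My single-label yield is the singly modified intensity over the total for all forms, unmodified included. I will list multiple labeling separately.
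5. Wherever extra labels persist, I cannot trust the singly labeled material either. It might have shed the terminal label and kept a stray one, and it would still bleach in one step under the microscope. I will map it by digestion and tandem mass spectrometry, or switch reagents.
6. I will track conjugates for up to a week, refrigerated and at imaging temperature, under dialysis to prevent reattachment. Loss is 1 − (current labeled fraction / initial labeled fraction). If the imaging buffer is rich in albumin, I will add a challenge with 1,000 equivalents of dipeptide.
7. I will choose for each enzyme by the correctly placed single label left on day four, then confirm with the real dye. One bulk order makes sense only if that reagent passes on all three.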